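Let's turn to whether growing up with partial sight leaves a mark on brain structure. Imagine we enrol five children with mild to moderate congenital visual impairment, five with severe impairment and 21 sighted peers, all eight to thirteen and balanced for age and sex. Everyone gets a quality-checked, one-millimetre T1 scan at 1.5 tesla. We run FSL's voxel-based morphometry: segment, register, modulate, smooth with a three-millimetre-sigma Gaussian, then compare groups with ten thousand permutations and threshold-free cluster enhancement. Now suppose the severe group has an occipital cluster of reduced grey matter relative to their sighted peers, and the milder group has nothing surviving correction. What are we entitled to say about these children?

The natural reading is that the severely impaired children have less occipital grey matter than their sighted peers, while we have detected no difference in the milder group.

Could our smoothing have produced that pattern? A three-millimetre sigma corresponds to a full width at half maximum of about seven millimetres, a moderate kernel well suited to changes extending over centimetres of visual cortex. Every scan receives the same smoothing, and the permutations use those same smoothed images, so false positives remain controlled. Another reasonable width might shift the cluster's edges or a borderline voxel, but would be unlikely to change the broad picture.

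The reading holds. In this sample, severe congenital visual impairment is associated with reduced occipital grey matter volume, in the region where we would expect limited visual input to matter. For the five children with milder impairment, we report no detectable difference. So small a group could hide a modest reduction, and we have not shown that they match the controls or differ from the severe group.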